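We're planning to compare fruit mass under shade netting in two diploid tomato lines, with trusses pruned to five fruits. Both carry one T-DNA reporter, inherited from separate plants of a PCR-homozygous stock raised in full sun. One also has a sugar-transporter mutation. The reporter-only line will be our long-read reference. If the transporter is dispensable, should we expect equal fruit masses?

That prediction assumes that an inherited region is identical in two lineages when you will have read it in only one. A short diagnostic assay says little about its surroundings. If the source population varies there, each founder may hand down a different arrangement under the same name.

For you, the region is the reporter and its neighbours. Should the lines differ there in gene dosage, their fruit could differ even with a dispensable transporter. I can't predict the direction, but you would be tempted to assign either outcome to sugar transport.

Arabidopsis lines sharing an insertion can differ by a large rearrangement alongside it, probably because their homozygous stock held several versions. They can also look alike until growing conditions change. Whether your tomatoes do this needs checking, and a clean reference line won't tell you.

Sequence both with long reads, using the generation destined for the netting. Build each locus independently and compare depth for several hundred kilobases around it on both sides. Matching assemblies, with depth near the genome-wide median throughout, would support your expectation of equal masses.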